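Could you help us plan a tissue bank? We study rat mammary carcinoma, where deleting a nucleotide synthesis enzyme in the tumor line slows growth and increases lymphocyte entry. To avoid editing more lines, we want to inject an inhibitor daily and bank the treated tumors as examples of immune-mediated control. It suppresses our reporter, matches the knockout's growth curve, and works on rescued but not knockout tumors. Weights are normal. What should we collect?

Collect fresh tumors for leukocyte counts before banking anything. Dividing immune cells need nucleotides too, and your injections reach them. You could get equally small tumors with fewer leukocytes while passing every control you describe. Such reversals are thinly documented and vary between labs, so run this pilot.

1. Review the inhibitor's other activities, especially any that harm proliferating cells.
2. Measure CD45+ cells per milligram, with subsets, near day five, when size differences are still modest, and again later. Include drug, vehicle, knockout and wild-type groups.
3. Grow those four groups in normal and Rag2-deficient rats. Divide each intervention's mean volume by its control's, and test the intervention-by-host interaction on log volumes. A ratio that stays equally low in deficient rats means T and B cells are dispensable, whereas one nearing 1 means adaptive immunity is required.
4. If leukocytes decline, look for wider losses in blood, spleen and dosed knockout tumors.

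Bank treated tumors as knockout equivalents only if infiltration shifts the same way and immune dependence matches. Failing that, bank edited tumors while you assess a different inhibitor.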